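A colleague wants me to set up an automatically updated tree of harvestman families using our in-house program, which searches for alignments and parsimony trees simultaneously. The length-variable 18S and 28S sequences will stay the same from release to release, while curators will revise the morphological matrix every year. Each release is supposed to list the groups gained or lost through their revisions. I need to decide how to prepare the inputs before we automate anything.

Identical sequence files won't guarantee identical alignments. For chelicerate SSU and LSU D3 in POY 4.0 parsimony, changing the morphology can change the implied alignment and dissolve a clade of orders. Anchoring sites by secondary structure, along with the accompanying fragment and helix treatment, makes those results more stable at equal costs. We have different software, more of 28S and shallower branches, so I should test this before building it in.

First I'll prepare the anchored input. I'll fit structural templates family by family and then reconcile the families, using Mfold where folding is unclear, RNAalifold for shared structures, and compensatory changes as evidence for stems. Reliable columns become prealigned data, with equal costs and a fifth state for gaps. The program may align only the ambiguous stretches, each separately, with a variable stem tip and its loop treated as one piece. Helices that aren't homologous go into different pieces. Helix presence becomes one character, and bases of novel helices come out.

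Next is the deciding test, which takes four combined searches: anchored and free inputs, each with our current matrix and an alternative. Costs will be equal and morphology will weigh one. Separate molecular and morphological searches will tell me which groups disappear on merging. I mustn't judge by tree length, because the free input has more ways to save steps.

If the curators want other cost schemes, I'll confine those to ambiguous stretches and set the morphological weight to molecular length under the scheme over molecular length under equal costs. The chosen scheme will minimize (combined length − total of separate partition lengths) / combined length. Nodes will carry Bremer values. Like my helix rules, these are usable choices with no proven superiority.

Even a stable release could be wrong, and it would inherit any columns I misalign. I'll hold off automating until the four searches are done, use the anchored input provided it is no less stable, and label groups that flip with a revision as unsettled.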